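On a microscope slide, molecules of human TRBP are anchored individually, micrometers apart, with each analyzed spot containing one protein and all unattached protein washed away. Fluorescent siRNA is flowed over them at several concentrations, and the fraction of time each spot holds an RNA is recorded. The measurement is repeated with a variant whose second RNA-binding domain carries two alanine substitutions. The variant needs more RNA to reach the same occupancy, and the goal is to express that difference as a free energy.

The derivation starts from which states can exist. In solution, disabling one TRBP domain can produce larger RNA complexes, apparently through multimerization, so those complexes need sizing before their affinities are compared. Here each protein is anchored alone and has no partner within reach. Both variants therefore bind as single proteins, and the usual two-state treatment holds.

Let θ be the fraction of time occupied and c the free siRNA concentration. Empty proteins fill at the rate kon × c × (1 − θ), while occupied ones empty at koff × θ. Equating these rates at equilibrium gives θ = c/(Kd + c), where Kd = koff/kon.

Fit that curve to each variant's occupancies. Since the standard binding free energy is RT ln(Kd/1 M), subtraction gives ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], with R the gas constant and T the absolute temperature. Report this as the binding energy that one tethered protein loses through the substitutions. No concentration series for complex size is needed.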